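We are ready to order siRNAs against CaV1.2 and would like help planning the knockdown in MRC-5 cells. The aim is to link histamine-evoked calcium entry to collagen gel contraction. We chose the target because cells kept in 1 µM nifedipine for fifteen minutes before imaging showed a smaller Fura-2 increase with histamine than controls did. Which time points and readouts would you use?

Hold the order until you have watched nifedipine act alone. It may elevate Ca²⁺ in lung fibroblasts, shrinking histamine's increment without blocking anything. Evidence is sparse, so check yours: image two untreated minutes and the full fifteen-minute exposure, alongside vehicle. If the drug lifts the ratio above its starting level, your result cannot justify targeting CaV1.2.

Start that session by depolarising separate coverslips with 50 mM KCl, swapped for equimolar NaCl. Proceed to knockdown only if this evokes entry and a blocker, silent alone, reduces both that entry and histamine's response.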